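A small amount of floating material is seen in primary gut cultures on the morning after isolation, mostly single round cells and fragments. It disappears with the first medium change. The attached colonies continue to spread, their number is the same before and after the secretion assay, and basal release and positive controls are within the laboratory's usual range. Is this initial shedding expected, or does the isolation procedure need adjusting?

This shedding is expected, and the isolation doesn't need adjusting. Digestion always leaves some single cells, villus material and damaged crypt fragments that fail to attach. Epithelial cells die quickly without anchorage, and differentiated cells also continue to be shed as they would in the gut, so some debris the next morning is normal.

What matters is the attached population, and yours is behaving well. The colonies spread, survive the assay washes and give the usual basal and stimulated release. Extra washes or a gentler digest could cost you yield for little benefit.

I'd keep the same routine:

- Change the medium the morning after plating, adding warm medium gently down the wall so that newly attached colonies stay put.
- Wash two or three times with warm assay buffer before the secretion test, since leftover dead cells can release hormone and raise the baseline.
- Spin the collected supernatants briefly in the cold, for example at 500 g for five minutes, and transfer them before freezing so that stray cells don't contribute hormone.

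I'd only revisit the procedure if whole colonies began lifting, heavy shedding continued after medium changes, or basal release rose while the positive control weakened. A photograph of a typical well before and after the first change makes a useful reference for later preparations and for anyone learning the method.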